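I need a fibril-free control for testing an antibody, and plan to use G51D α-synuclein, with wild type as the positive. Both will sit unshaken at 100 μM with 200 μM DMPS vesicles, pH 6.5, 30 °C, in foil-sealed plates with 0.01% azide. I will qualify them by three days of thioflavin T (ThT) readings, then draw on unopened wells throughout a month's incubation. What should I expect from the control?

Most people would worry about a month of drying or microbial growth, but your foil and azide address both. My concern is that a brief test, long enough for the fast sample, is being used to certify the other as permanently inactive. Until its waiting period ends, a slow starter gives every appearance of being inert. In marrow cultures, certain progenitors yield few dendritic cells at the customary one-week harvest, yet peak in the third week, probably because they must pass through extra stages.

Day three is your early harvest. Expect G51D to pass as negative, and then to form fibrils while you are relying on it. Real antibody binding would then look like poor specificity. Under your conditions G51D can stay flat for 165–200 h, rises with a midpoint near 280 h, and by 400 h is some 50–80 times brighter than wild type. The cause is unknown, and that brightness does not imply proportionally more fibril.

Use freshly mixed monomer and vesicles as the negative for each test. To know what your incubated wells contain, record ThT for at least 400 h, allow for 600 h, and extend this if you are still sampling. Fix the gain with wild type's plateau under 1% of range. Your positive can also change structure while its fluorescence holds steady, so take a starting circular dichroism spectrum, then check both proteins by spectra and electron microscopy at 200, 400 and 600 h.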